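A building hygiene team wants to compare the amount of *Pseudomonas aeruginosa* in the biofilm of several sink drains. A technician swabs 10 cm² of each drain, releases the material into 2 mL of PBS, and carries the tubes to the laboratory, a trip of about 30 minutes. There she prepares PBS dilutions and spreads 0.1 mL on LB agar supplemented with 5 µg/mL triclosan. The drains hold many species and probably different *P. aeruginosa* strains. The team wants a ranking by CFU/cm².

**Question 1. Why might this procedure put the drains in the wrong order?**

The trip in PBS can leave *P. aeruginosa* alive but much less able to produce colonies on LB-triclosan, despite its usual resistance. It takes the two exposures together to cause this. For cultured cells, expect something like a quarter to three quarters of the colonies to go missing, and losses from mixed samples can be greater. Strains differ, so a heavily contaminated drain could look cleaner than its neighbor. Plating density apparently matters as well, which rules out one correction for all drains.

**Question 2. How should the technician obtain the counts?**

The essential change is to separate PBS from triclosan. She can most simply spread her PBS samples on Vogel–Bonner minimal (VBM) agar, which contains no triclosan and selects by metabolic ability. Otherwise, she must use LB broth for collection, washing and dilution, keeping everything cool and minimizing delay. Using LB only at the last dilution would leave the PBS journey in place.

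She should vortex each swab, dilute in successive steps of 20 µL into 180 µL, and plate several dilutions. CFU/cm² equals colonies × dilution factor × 2 mL ÷ (0.1 mL × 10 cm²).

**Question 3. How can she tell whether the revised procedure works?**

Support for these remedies is limited and does not extend to drain biofilm, so she needs local controls. For each representative isolate, she should hold three independent cultures in both PBS and LB, matching the journey's duration and temperature. She then plates on plain LB and selective agar and chooses conditions where the selective count divided by the plain count approaches one.

She should also plate drain material known to lack the species and confirm the identity of representative colonies, since other organisms may grow. Finally, each dilution should yield about a tenth as many colonies as the previous one. A jump from confluent to almost bare calls for repeating on VBM.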